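When a signal takes two steps to produce, its absence cannot tell you that the first step failed. Fungal geneticists meet this when they measure cell fusion by counting colonies that carry both parents' drug resistances. Some mutants unable to merge their nuclei yield few colonies, although microscopy shows the cells fusing normally. The fused cells probably stall or die, and the count blames fusion.

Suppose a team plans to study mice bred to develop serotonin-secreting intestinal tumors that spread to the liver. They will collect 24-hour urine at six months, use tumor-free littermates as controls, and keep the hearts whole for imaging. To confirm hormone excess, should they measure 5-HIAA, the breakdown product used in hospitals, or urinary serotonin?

The hospital test also takes two steps. Serotonin must be released, as the fungi must fuse, and then oxidized, as they must grow. In mice with implanted serotonin-producing liver tumors, 5-HIAA can be almost unchanged while the right heart valves enlarge, possibly because the surplus exits through another pathway, glucuronidation. The team could thus mistake active tumors for inactive ones. Results differ from lab to lab, however, and inherited tumors may behave differently.

Urinary serotonin is the better starting choice, and a pilot of both compounds should decide the matter. The team should freeze urine promptly, measure unconjugated serotonin, divide by creatinine to correct for dilution, and take the logarithm. If that value separates tumor bearers from littermates and rises with right valve volume, it should be their main readout, however unremarkable the 5-HIAA.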